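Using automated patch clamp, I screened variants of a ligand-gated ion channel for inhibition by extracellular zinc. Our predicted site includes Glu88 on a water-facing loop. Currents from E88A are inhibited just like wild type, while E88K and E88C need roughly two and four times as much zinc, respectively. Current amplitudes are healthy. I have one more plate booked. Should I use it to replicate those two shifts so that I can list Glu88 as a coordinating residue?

Spend the plate on alanine mutants of other nearby candidates, with full zinc titrations, wild type and, if available, a mutant lacking an essential ligand. Replicating the shifts would not establish coordination, since lysine can influence inhibition remotely and cysteine can bind zinc in a new way. The normal E88A response makes the predicted contact questionable, so list it as unconfirmed and re-examine the loop. Findings elsewhere conflict, and some sites cope without one ligand. Check your channel against a zinc-bound structure before you assign or exclude Glu88.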